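A botanist would naturally take a pale leaf hair, after a pectin stain, to be poor in pectin. But gently isolated hairs need about an hour to colour, against minutes for vortexed ones, probably because damage lets dye in.

Developmental biologists meet this when staining tadpole tails for RNA. The notochord, a supporting rod, stains well after cutting but faintly when intact, even though transcript is present. Both signals seem to depend on how open the specimen is.

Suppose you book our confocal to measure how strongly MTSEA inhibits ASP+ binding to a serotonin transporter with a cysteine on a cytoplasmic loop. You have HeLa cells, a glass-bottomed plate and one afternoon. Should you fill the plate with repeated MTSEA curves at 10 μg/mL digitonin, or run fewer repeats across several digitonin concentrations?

Your reagent also has to enter the specimen, and incomplete entry makes a responsive target look indifferent. The plasma membrane holds back MTSEA as the notochord holds back probe. A single low detergent dose could thus persuade you that modified transporters remain largely functional.

We recommend the second layout. MTSEA is nominally permeant, but even 5 mM can inhibit only partly when permeabilization is inadequate. Span zero to beyond 25 μg/mL digitonin, with five-minute exposures to 1 μM to 5 mM MTSEA. Normalize to reagent-free wells at each detergent dose, and check that they retain membrane fluorescence displaceable by 10 μM fluoxetine. Report inhibition at the lowest dose that preserves this binding and maximizes the effect.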